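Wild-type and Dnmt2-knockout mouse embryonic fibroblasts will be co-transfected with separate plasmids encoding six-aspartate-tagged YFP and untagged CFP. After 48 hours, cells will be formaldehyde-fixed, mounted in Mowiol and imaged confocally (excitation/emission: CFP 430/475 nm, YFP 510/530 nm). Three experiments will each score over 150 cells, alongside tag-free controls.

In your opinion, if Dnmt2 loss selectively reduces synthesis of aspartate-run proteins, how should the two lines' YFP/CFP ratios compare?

The knockout cells should have a lower YFP/CFP ratio than wild-type cells with the six-aspartate reporter, while the tag-free controls should give similar ratios in both lines.

Dnmt2 methylates cytosine 38 of aspartate tRNA. If losing it selectively impairs synthesis of proteins with aspartate runs, knockout cells will accumulate less tagged YFP over 48 hours. CFP has no such run, so it serves as a reference for plasmid uptake and general expression. Provided protein turnover is similar in the two lines, the ratio should fall roughly in proportion to the reduction in synthesis. Separate plasmids will reach individual cells in varying proportions, but this adds scatter that should largely average out over 150 cells per experiment.

Because the two proteins have overlapping spectra, it is reasonable to ask whether light from one could enter the other's channel. To hide the difference, that leakage would need to supply a large share of the measured signal. At these settings it should not. CFP's emission tail does reach 530 nm, but CFP is essentially unexcited at 510 nm. YFP is only weakly excited at 430 nm and emits almost nothing at 475 nm. With each channel acquired under its own excitation, leakage is minimal, and any remainder would slightly compress the difference between lines without creating or reversing it. Fixation and mounting are also shared by both lines.

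For the analysis, calculate background-subtracted YFP/CFP for each cell, take the median for each line and construct, and divide the tagged value by the tag-free value from the same line. Compare the genotypes using the three experiments as the replicates. A normalised ratio that is consistently lower in the knockout is the result the hypothesis predicts, and this design is well suited to detecting it.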